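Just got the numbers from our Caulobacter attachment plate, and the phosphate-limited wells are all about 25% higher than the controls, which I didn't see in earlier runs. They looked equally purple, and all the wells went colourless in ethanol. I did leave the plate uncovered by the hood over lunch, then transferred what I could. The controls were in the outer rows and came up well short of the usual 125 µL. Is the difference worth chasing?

Probably not. The outer wells lose ethanol fastest, and transferring short volumes probably left a larger share of the control dye behind, making the others look higher. Equal staining and your earlier runs both fit that, although 25% is hard to see by eye.

Topping up won't replace dye that was never transferred, so I'd exclude this comparison and settle it on your next plate:

1. Mix both conditions across the inner wells, and fill the perimeter with sterile medium.
2. Elute in 200 µL for 15 minutes with the lid on, then transfer exactly 125 µL and read promptly.
3. If you might be interrupted, pause with the plate stained and dry, before adding ethanol.

Chase it only if the difference survives that, since phosphate limitation can affect Caulobacter adhesion.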